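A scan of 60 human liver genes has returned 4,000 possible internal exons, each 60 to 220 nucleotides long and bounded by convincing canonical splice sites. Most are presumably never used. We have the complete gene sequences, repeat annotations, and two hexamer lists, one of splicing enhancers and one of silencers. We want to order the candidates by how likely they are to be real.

The natural first move is to calculate motif density inside each candidate. To see what that misses, consider where the density comes from.

Any region has a background coverage, b, set by its local composition. A pseudo-exon is just a sample of that region, so both its interior and its surroundings have coverage near b. Because b varies along the genome, some pseudo-exons look excellent by location alone.

A real exon has been shaped by selection. Enhancers tend to be raised inside it and lowered next to it, while silencers follow the opposite pattern. Subtracting the neighboring coverage therefore cancels much of b and captures both halves of the signal. The benefit is largest for silencers.

This tells us what to measure. Splice signals have their own composition, so remove 3 bases from each end of the sense-strand candidate, and use intron positions −120 to −21 upstream and +7 to +106 downstream. Search the three segments individually, since joining them creates false matches. Count a base once however many hexamers cover it. Let De be the covered fraction of the candidate and Di that of the 200 flanking bases.

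Dividing by the larger fraction makes the difference relative and bounds it between −1 and 1:

R = (De − Di) / max(De, Di).

Define R as zero when both vanish, and calculate it once per list. Pseudo-exons should center on zero, with real exons positive for enhancers and negative for silencers. Verify this on labeled examples, and cross-validate thresholds starting from +0.14 and −0.22.

The argument has limits. Antisense Alus are silencer-poor whether spliced or not, so their reference must be Alu pseudo-exons. Young exons may show little contrast. Both introns and fixed boundaries are required, and exons below 46 bases or introns below 126 are untested. Finally, a useful classifier does not prove that the spliceosome makes this comparison.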